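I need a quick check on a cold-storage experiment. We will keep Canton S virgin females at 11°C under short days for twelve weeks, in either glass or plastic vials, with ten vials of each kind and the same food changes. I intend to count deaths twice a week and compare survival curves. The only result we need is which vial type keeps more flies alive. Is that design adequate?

Yes. Timing needs special care with these flies when a conclusion depends on their ovaries being arrested, because deep arrest in Canton S is brief: under a tenth have yolk at three weeks, but about half do by six. Your outcome is death, and a living female counts as alive whether or not she carries yolk. You have no need for dissections or a specially chosen week.

Assign flies to vials at random, mix the shelf positions, record escapes as censored, and account for shared vials in the analysis. Run the survival comparison as planned.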